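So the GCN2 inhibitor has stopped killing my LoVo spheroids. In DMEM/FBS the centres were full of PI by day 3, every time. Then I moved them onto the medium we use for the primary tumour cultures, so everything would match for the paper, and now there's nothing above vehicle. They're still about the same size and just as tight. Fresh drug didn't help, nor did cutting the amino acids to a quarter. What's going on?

My best bet is that the new medium contains the ROCK inhibitor Y-27632. Added to prevent cell death, it can also stop GCN2 inhibition killing the cores of colon cancer spheres. Tight spheroids already starve their centres, and cutting amino acids leaves that protection in place.

- Check the recipe and test this first, as it may not hold for every line or inhibitor. Form spheroids, wash out Y-27632, then dose for 72 hours with and without it, checking that they stay healthy and tight in vehicle. Killing only without it indicates masking.
- Antioxidants could block oxidative death. Omit N-acetylcysteine and use antioxidant-free B27, and add each supplement to DMEM/FBS. Rescue by 1 µM ferrostatin-1 in DMEM/FBS would suggest ferroptosis, though apoptosis is likelier.
- GCN2 may no longer be needed, because richer bases such as Advanced DMEM/F12 supply amino acids DMEM lacks, and a quarter may suffice. Try your supplements in plain DMEM. Cutting glutamine further won't settle it, as the evidence is mixed on whether inhibition then kills or protects.
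- Insulin or EGF could support survival, so omit those next.

Run both original media alongside, with matched vehicles, and blot ATF4 at six hours. Suppression without death suggests downstream protection, and persistent ATF4 suggests drug binding or bypass. If baseline ATF4 is low, check that the drug blocks its induction by starvation. If matching fails, report both media.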